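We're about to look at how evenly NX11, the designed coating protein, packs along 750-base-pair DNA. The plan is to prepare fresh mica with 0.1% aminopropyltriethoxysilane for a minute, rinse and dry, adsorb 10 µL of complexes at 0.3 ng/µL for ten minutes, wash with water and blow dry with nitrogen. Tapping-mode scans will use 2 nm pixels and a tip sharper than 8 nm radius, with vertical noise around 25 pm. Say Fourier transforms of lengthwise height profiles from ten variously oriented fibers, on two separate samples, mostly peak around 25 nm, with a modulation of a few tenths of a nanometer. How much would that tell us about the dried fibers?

Let's first check that we can measure this. Our DNA is about 255 nm long, so a fiber near that length holds roughly ten repeats, and its Fourier peak locates the spacing to within a few nanometers. We have about twelve pixels per repeat, the tip is sharp enough to follow such shallow undulations, and the modulation is around ten times the vertical noise.

Could we be seeing the support? Mica is atomically flat, with a lattice spacing near 0.5 nm. The silane layer can have bumps of a few tenths of a nanometer, so its amplitude is relevant, but those bumps are irregular. To explain our result, they would need a preferred 25 nm spacing on both samples, transmitted through the coated fiber. That is unlikely, and profiles from the neighbouring background give us a check within the same images.

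Could it be the DNA? Its helical repeat is about 3.5 nm, seven times too short. The tip and coat would largely smooth it away, and any remnant sampled at 2 nm would alias to roughly 5 nm. If the DNA were coiled at 25 nm within the complex, that would itself be organisation imposed by the protein.

We might also suspect scanner ripple or feedback ringing. Those are tied to the scan direction, so their apparent spacing along a fiber would change with its angle. A shared peak across varied orientations argues strongly against them.

We could therefore conclude that the dried fibers have a real, reproducible height repeat of about 25 nm, most reasonably reflecting regular organisation of the NX11 coat. That corresponds to roughly 75 base pairs if the DNA is extended. The small modulation fits a continuous, gently corrugated coat, provided the troughs remain above bare DNA height. It would not tell us the number of proteins per repeat, whether the arrangement is helical, or whether the same spacing exists in solution.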